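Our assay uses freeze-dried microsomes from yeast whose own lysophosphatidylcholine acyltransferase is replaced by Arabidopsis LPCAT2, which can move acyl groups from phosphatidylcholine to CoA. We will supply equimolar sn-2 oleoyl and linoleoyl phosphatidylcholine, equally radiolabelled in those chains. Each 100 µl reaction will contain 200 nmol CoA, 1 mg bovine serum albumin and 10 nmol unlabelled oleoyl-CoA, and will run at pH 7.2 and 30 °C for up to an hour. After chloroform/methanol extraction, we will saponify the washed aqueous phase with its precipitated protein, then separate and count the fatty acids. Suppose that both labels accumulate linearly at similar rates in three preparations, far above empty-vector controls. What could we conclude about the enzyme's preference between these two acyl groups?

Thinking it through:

The two labelled substrates compete for the same enzyme at equal concentration and specific activity, so the ratio of their initial transfer rates should measure preference directly. Yeast phosphatidylcholine will dilute them, but by the same factor. That lowers the apparent absolute activity while leaving the ratio alone.

My first doubt is whether a reversible reaction could simply equilibrate, making the products mirror the substrate mixture. CoA is at 2 mM, and the unlabelled oleoyl-CoA is at 100 µM. If, say, 0.5 nmol of labelled chains were released, they would consume a quarter of a percent of the CoA and form about 5% of the acyl-CoA pool. Roughly nineteen of every twenty reacylations would then use an unlabelled chain, so little label would return. Substantial return would also bend the time courses, and these are linear.

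Could the unlabelled oleoyl-CoA favour one label? It reacylates the lysophosphatidylcholine left by either substrate, and it doesn't alter the counts already released, because each labelled chain is counted however much unlabelled material accompanies it. Any inhibition from occupying the enzyme should slow both competitors together. The albumin amounts to about 15 nmol, with several binding sites per molecule, enough to keep free acyl-CoA low and bind both products. Since the precipitated protein is saponified with the aqueous phase, differences in albumin binding shouldn't skew recovery.

Saponification does erase the identity of the carrier, so stray phosphatidylcholine or free fatty acid could pass for acyl-CoA. However, both partition overwhelmingly into chloroform, and the aqueous phase is washed. Carryover would give a roughly constant background, while yeast lipase and acyl-CoA synthetase activity would also appear with the empty vector. Neither explains a rising signal far above that control in three preparations.

I would conclude, with good confidence, that LPCAT2 has little or no preference between sn-2 oleoyl and linoleoyl groups when transferring them from phosphatidylcholine to CoA under these conditions. The assay can go ahead as planned.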